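A plant biologist would naturally expect a lipid sensor to move to membranes when its lipid accumulates. Yet in Arabidopsis roots, a sensor for PtdIns(4,5)P2 can stay in the cytosol despite a large rise, perhaps because native proteins outcompete it.

A fungal geneticist likewise expects fused cells to yield colonies. But some mutants fuse normally and give few colonies, probably because the products stop growing. Both assays need a further event after the one being studied, and report nothing when it fails.

**Exercise**

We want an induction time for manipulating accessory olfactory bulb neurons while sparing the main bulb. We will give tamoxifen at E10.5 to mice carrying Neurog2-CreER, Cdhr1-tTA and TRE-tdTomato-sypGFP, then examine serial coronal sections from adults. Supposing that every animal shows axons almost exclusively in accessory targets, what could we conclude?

**Solution**

Seeing an axon also takes two events. Tagging corresponds to the lipid rise or fusion, and reporter display to sensor movement or colony growth. Cells that complete only the first would seem spared, and you could later credit the accessory pathway with main bulb effects.

That danger is real here: TRE-tdTomato-sypGFP barely labels main bulb mitral cells, for reasons still unsettled, although early induction captures them. Conclude only that accessory projections are detectable with this reporter. Before claiming selectivity, test whether it displays mitral axons after induction at their E12.5 peak. Then repeat E10.5 with ROSA26-TRE-mGFP at the same dose, expecting main projections as well.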